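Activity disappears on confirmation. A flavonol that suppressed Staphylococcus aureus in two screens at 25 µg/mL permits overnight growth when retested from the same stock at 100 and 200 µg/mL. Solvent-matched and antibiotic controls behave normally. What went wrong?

Possibly nothing, except that the retest skipped the dose that worked. Some flavonols inhibit S. aureus only within a narrow window, with growth returning at two to four times the MIC. This doesn't hold for every compound, strain or lab, so check with a dilution series.

The cause is unsettled, but the flavonol may be coming out of solution. At 100 and 200 µg/mL, many flavonols precipitate in broth. The solid can look like growth, and crystallisation can also leave less dissolved than in a supersaturated well at 25 µg/mL. The fix is to test lower, making the dilutions in DMSO and adding each directly to warm broth with immediate mixing.

Next comes a deteriorated stock, since flavonols oxidise and can crystallise as DMSO absorbs water during freezing and thawing. Check for sediment or darkening, then make a fresh stock and freeze single-use aliquots in the dark.

The third possibility is that the screens measured only delayed growth. If they used a shorter incubation, lighter inoculum or percentage cutoff, a weak inhibitor could pass them and still allow overnight growth.

One plate should separate these. Run old and fresh stocks twofold from 200 down to about 3 µg/mL at 5 × 10⁵ CFU/mL, with bacteria-free wells at every concentration. Read at 0, 6 and 20 hours, look for crystals under the microscope, and plate the 25 and 200 µg/mL wells for counts. Cloudy blanks implicate solubility, activity only at lower doses means a window, activity only from fresh stock implicates storage, and early suppression alone means delay. If a window repeats, report the lowest concentration preventing growth as the MIC, along with the higher ones that permit it.

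If nothing reproduces, check the stock and powder by LC-MS, and treat the hit as unconfirmed.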